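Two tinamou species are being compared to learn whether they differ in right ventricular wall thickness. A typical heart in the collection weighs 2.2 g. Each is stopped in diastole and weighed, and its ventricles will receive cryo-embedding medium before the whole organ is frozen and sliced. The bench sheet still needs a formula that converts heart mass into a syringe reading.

Inject half a predicted stroke volume per ventricle. A measurable slice needs both a visible cavity and an unbroken wall. Medium provides the first, but one whole stroke volume can rupture the right wall on freezing, probably by swelling against hardened muscle. An end-diastolic fill is larger still.

Stroke volume in millilitres is 0.175 × M^1.05 for a heart of M grams. Halving gives 0.0875 × M^1.05, or 0.20 mL here. The halving is empirical and has not been optimized, so section spare hearts and reduce it if splits appear.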